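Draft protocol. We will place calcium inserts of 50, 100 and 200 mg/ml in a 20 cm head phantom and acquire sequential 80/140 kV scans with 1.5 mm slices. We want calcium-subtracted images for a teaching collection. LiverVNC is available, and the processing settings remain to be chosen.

Comments. This takes software beyond the substance it was tuned for, where built-in adjustments can impose the wrong behaviour. To do harm, though, the adjustment must be appreciable.

LiverVNC adjusts the dual-energy ratio for departures from head size, following iodine. Ratios rise with size in sequential scans and fall in split-filter scans, so larger objects need the trend measured. At abdomen size, sequential scans retain calcium and read about a fifth low, and split-filter scans can saturate high or low.

Your scan is head-sized and sequential, where the correction matters little for calcium. The ordinary procedure will serve.

1. Fit the inserts' low-energy HU against their high-energy HU.
2. Enter the slope, and choose basis materials matching the background.
3. Leave the default correction on and export the subtracted images.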